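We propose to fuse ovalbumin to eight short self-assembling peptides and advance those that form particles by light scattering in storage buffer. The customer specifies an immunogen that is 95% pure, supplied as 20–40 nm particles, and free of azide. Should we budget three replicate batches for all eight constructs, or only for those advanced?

Review: The smaller budget lets one physical threshold eliminate candidates before any other test. Such thresholds lose real positives whenever success is possible without the property measured. Electrophysiologists who insist on large currents, for instance, probably discard valid recordings from tiny cells. Likewise, a fusion that looks monomeric can substantially outperform unfused antigen in animals, so a search for potency alone should keep it.

Your rejects may well include such a fusion, but it could not fill this order. The customer requires particles of a stated size, and you are measuring that property in the buffer in which they will be kept. No antibody titer would make a monomeric preparation acceptable. Screen by size as proposed, and budget three batches only for constructs that fall within 20–40 nm.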